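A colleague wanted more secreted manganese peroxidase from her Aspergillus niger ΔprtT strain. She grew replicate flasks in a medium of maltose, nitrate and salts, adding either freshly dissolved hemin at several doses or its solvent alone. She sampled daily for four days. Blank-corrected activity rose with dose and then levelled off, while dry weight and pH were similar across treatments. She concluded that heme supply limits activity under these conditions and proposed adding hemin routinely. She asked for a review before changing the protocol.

Her conclusion is reasonable, and she should go ahead.

A supplement response can mislead when the supplement is hemoglobin, which delivers a large amount of protein with its heme. Soy protein or skim milk at about 5–7.5 g/L can reproduce that boost even in a ΔprtT host. Serum albumin reproduces little of it, so an albumin control can leave heme with undeserved credit.

Here the additive was hemin itself, compared with its solvent in a medium containing no protein. There is no added protein to explain the gain, and she needs no soy or milk control to interpret it. Ordinary dose optimization is the right way to finish.

1. Plot the mean activity and replicate spread against hemin dose for each sampling day. Continue subtracting cell-free blanks at each dose, since hemin absorbs light and has weak peroxidase activity of its own.
2. Choose the lowest dose that reliably reaches the plateau, and the harvest day with the best activity at that dose.
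3. Repeat that condition beside the solvent control using an independent spore preparation. Hold inoculum, temperature, starting pH and shaking constant.
4. Write the stock preparation into the protocol, including the solvent and time of addition. Specify fresh solution, and watch for precipitation because hemin dissolves poorly in acidic medium.
5. Adopt the supplement if the gain repeats. If she later wants to avoid buying it, engineering heme supply is a sensible project to explore.

The plateau shows only that further hemin brings no benefit. Solubility, uptake or another production step could set that ceiling.

Hemin has helped in some laboratories and failed in others. She should therefore state her conclusion for this strain and medium, and repeat the solvent comparison whenever either changes.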